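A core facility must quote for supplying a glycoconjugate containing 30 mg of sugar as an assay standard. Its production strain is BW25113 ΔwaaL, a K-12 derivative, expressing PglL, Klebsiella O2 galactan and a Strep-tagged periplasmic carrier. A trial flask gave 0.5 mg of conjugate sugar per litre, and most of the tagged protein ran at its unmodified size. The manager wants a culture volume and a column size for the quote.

**1. Should the facility quote for 60 litres?**

Not yet. Dividing 30 by 0.5 is correct, but it treats the host's yield as fixed. K-12 makes no O-antigen because wbbL is disrupted, and losing WaaL stops diversion of glycan into lipopolysaccharide. Neither change removes the other native O-antigen genes, which can suppress glycosylation. With this enzyme and glycan, removing them may cut the required volume roughly tenfold. Other systems convert well with those genes present, so borrowed figures cannot support a quote.

**2. What work should come first?**

Check which native cluster genes remain. Then measure conversion in the existing strain on an unsaturated anti-tag blot as G/(G+U), where G is the entire ladder and U the unmodified band, each corrected for background. Authenticate the ladder with glycan-specific serum and a culture lacking PglL. Confirm glycan synthesis by immunostaining a ligase-positive host, remembering that this does not demonstrate transfer.

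If conversion is low, as the trial suggests, remove the five genes from wbbH through wbbL using Lambda Red and excise the marker. Retain initiation and precursor genes such as wecA. Give the old and new hosts identical plasmids, induce with 1 mM IPTG at an OD600 of 0.6-0.8, and harvest after 10-12 hours at 30 °C. Repeat the blot and assay purified conjugate sugar per litre. This check matters because the evidence is narrow, the mechanism is unsettled, and a pathway that borrows a deleted enzyme could suffer.

**3. Which numbers belong in the quote?**

Use pilot yields from the host finally chosen. The volume in litres is 30 mg divided by its purified sugar yield in mg per litre, plus a margin. Size the column for the total tagged protein in that volume, since bare carrier also binds. Conversion alone is insufficient, because it can rise when carrier expression falls. If conversion stays poor, investigate glycan supply and expression balance, including PglL levels, before committing.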